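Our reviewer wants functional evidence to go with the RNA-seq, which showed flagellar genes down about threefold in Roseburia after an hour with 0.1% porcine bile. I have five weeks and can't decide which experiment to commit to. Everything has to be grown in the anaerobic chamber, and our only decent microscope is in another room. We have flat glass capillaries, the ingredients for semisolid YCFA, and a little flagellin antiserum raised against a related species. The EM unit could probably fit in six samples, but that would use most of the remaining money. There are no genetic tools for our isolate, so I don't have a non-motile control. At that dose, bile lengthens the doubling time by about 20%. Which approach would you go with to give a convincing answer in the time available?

I'd commit to video microscopy in sealed capillaries. It measures swimming directly, so the slower growth won't confound it, and the cells stay anaerobic on the way to the microscope.

- Spend week one on handling. Leave capillaries and sealant in the chamber for two days, fill and seal both ends inside, and carry them over warm in an airtight jar. Find how long untreated cells hold their speed, and record well within that window.
- In weeks two to four, compare bile and vehicle in at least four independent cultures, matched for growth phase. Sample at one hour and after two or three doublings, since existing flagella persist after transcription falls.
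- Score the fraction swimming and their speed, blinded, for a few hundred cells per sample. Formaldehyde-fixed cells provide your baseline for drift and Brownian motion.
- Include a sample immediately after adding bile, since instant slowing suggests a direct effect on energetics.

Semisolid YCFA is cheap supporting evidence, but slower growth alone could shrink the halos. Bile may also soften the agar and mask a loss of motility, so check that uninoculated gels with and without it are equally firm. If tracking fails, try a flagellin blot on sheared filaments, normalised to cell number, testing the antiserum in week one. I'd pay for EM only if that also fails or the reviewer asks for flagellar counts.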